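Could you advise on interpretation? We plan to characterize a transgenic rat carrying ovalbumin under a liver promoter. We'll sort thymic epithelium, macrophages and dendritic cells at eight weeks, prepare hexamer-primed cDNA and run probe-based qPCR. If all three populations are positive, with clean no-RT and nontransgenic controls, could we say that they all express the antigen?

You would be attributing everything the assay detects to a single molecule. When other things feed the same readout and are missing from the blanks, a minor contributor can look abundant. People who dye virus-like particles run into this: the preparation glows, yet nearly all the label can be on accompanying vesicles.

Your equivalent of those vesicles would be antisense transgene RNA. Hexamers copy either strand, your probe detects the resulting product either way, and both controls would stay clean. You could assign expression to cells with no translatable message.

I can't say that your rat does this. In mice, RIP-mOVA thymus is positive in several antigen-presenting subsets, possibly because of antisense, while RIP-OVAhi is positive only in mature medullary epithelium despite sharing its promoter.

So claim only transgene-derived RNA until you've tested the strands in your line. Reserve RNA for reverse transcription with the reverse primer alone, which copies sense, and the forward alone, which copies antisense. Include enzyme without primer, and report sense copies above that background for each population.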